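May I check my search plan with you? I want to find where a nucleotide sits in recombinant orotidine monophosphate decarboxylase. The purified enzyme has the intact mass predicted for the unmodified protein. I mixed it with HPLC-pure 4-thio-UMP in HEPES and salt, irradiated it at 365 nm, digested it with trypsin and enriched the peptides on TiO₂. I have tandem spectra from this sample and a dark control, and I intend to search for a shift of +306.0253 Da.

Spectra like yours arise when UVA excites the thiobase, which bonds to a nearby residue and commonly loses H₂S. The peptide then carries whatever sugar and phosphate remain attached to that base.

When the base belongs to an RNA chain that is digested with nuclease P1 before TiO₂ enrichment, the leading adduct can carry two phosphates (+385.9916 Da), although P1 leaves 5′-monophosphates. Breakdown of crosslinked dinucleotides is a possible but unproven explanation. Your ligand was a pure, free mononucleotide. There was no neighbouring nucleotide or other phosphate donor in the tube, so your planned mass is the right one.

1. Define the adduct as C9H11N2O8P (+306.0253 Da).

2. Try the form that retains H₂S (+340.0130 Da) in a first pass, and keep it only if its spectra are persuasive. Omit dinucleotides and extra phosphates, which would merely give false matches more opportunities.

3. Let the adduct break during fragmentation. Test fragments bearing the complete adduct, its phosphate-loss products, the base alone (+94.0167 Da) or no remnant. Settle on the combination that identifies the most spectra at 1% false discovery rate.

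4. Permit the modification on every amino acid, with two or more missed cleavages. Trypsin usually fails to cut at a crosslinked lysine or arginine.

5. Do not add protein phosphorylation. The intact mass already indicates an unmodified enzyme, and you have no extra phosphate to explain, so a lambda phosphatase control is unnecessary.

6. Search the dark control identically and set aside candidates that also appear there. Name an individual residue only when fragments on both sides locate the remnant. Otherwise, report the shortest stretch of peptide that the spectrum supports.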